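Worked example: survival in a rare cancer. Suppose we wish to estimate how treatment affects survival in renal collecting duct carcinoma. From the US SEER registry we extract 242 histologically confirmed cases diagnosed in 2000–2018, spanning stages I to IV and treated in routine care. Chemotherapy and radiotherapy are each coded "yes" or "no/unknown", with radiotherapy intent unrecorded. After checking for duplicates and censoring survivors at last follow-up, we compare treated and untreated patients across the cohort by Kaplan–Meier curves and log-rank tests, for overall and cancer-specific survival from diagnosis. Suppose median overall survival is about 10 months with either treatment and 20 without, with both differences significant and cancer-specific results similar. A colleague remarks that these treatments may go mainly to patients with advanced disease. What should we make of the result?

Let's draw an arrow from stage to treatment and another from stage to death. Localized collecting duct carcinoma is usually managed by surgery alone, whereas chemotherapy goes mainly to metastatic disease and radiotherapy often palliates metastases. Our curves therefore probably compare mostly advanced cases with a group containing most of the curable ones.

Could that explain 10 months against 20? It easily could, because metastatic survival is typically measured in months and localized survival in years. Cancer-specific survival carries the same imbalance, and a significant log-rank test cannot remove it.

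We should also consider that patients must live long enough to be treated, and that "no/unknown" includes some who were. The first favours treatment and the second usually blurs differences, so neither is a likely explanation for this gap.

Our colleague is very probably right. The result shows that treated patients had a worse prognosis, but it does not establish harm and could conceal a benefit. We should tabulate treatment by stage, then compare within stage, particularly stage IV, adjusting for age and surgery and using a landmark analysis. We expect the disadvantage to shrink, perhaps reversing for chemotherapy, although unrecorded fitness and radiotherapy intent will still limit causal claims.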